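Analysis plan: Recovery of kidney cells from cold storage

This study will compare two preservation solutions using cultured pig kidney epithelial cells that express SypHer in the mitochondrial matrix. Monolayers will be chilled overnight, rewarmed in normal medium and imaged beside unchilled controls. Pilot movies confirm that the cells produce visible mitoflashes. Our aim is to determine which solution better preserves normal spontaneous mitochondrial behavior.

Outcomes. We will analyze depolarizations per cell per minute and coupling, defined as flash-positive depolarizations divided by all depolarizations. Flash rate is their product, so it could appear normal if storage provoked more depolarizations while weakening the pH response.

Scoring. TMRM and SypHer will be captured simultaneously at 1 Hz or faster. An analyst viewing only TMRM will identify steep, reversible declines beyond baseline noise, entering synchronous regions once. SypHer will then be used to verify focus. An event will be flash-positive when local SypHer exceeds noise with onset within one frame, regardless of recovery time.

Comparison. We will seek 60–200 depolarizations per arm from at least three independent experiments. Cells without events will enter the frequency analysis as zeros and be omitted from coupling. Frequency differences will be read as altered initiation, and coupling differences as altered pH responses.

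Validity. Since published findings are inconsistent, we will first check for coupling near 90% or above in unchilled cells. Every arm will be assessed for retained polarization, SypHer range and apoptotic stress.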